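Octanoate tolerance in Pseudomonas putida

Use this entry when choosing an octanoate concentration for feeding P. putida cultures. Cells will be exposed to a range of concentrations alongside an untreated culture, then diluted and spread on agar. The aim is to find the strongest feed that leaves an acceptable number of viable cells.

1. **Establish the counting day on your first run.** Some fatty-acid-producing E. coli are described as adding colonies for about five days when plates go to room temperature after one night, while a relative finishes in two. That is a reason to check P. putida, whose timing may differ.
2. **Plate a diluent blank alongside treated and untreated cells.** It helps you recognize contamination during longer incubation.
3. **Incubate overnight as usual, then mark every colony.** The marks make newcomers obvious.
4. **Keep the plates at room temperature, guarded against drying, and recount on days two and five.** A single early reading would score any delayed survivors as dead.
5. **If any count rises, continue until it is stable.** Judge tolerance by the final number, since late appearance alone does not show poor survival.
6. **Divide treated by untreated colony-forming units per mL.** This puts all concentrations on one scale.

If every count barely changes, adopt overnight reading for these conditions. Otherwise, choose the feed from the stable totals.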